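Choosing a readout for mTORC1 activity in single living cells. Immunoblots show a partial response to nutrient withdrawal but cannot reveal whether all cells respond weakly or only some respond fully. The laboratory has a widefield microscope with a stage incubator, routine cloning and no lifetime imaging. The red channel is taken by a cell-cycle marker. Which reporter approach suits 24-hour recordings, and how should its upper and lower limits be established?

I would use a green 4EBP1–eIF4E clustering reporter, which forms puncta when mTORC1 activity falls and dephosphorylated 4EBP1 binds eIF4E. It needs one channel and is easy to score by widefield.

Make a stable line with modest expression, image every 10 to 15 minutes, and measure the fraction of each cell's fluorescence in puncta. Establish the limits at matched expression:

1. For maximum clustering, change all 4EBP1 serines and threonines to alanine. The usual T37A/T46A/S65A/T70A mutant can still gain puncta when mTORC1 is inhibited, probably through other sites. This may not hold in every system, so check that your control scores equally high with and without Torin1.
2. For minimum clustering, use a 4EBP1 mutant that cannot bind eIF4E (Y54A/L59A). Fed cells with the wild-type reporter give the biological baseline.
3. Finish each recording with 250 nM Torin1 until clustering plateaus, allowing up to 12 hours, and scale each cell between its fed and inhibited values. Rapamycin is unsuitable because it spares much 4EBP1 phosphorylation.

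Record fed cells and both mutants for the full 24 hours to reveal drift or phototoxicity, and use dialyzed serum for amino acid withdrawal.

Clustering has a concentration threshold, so it can make a graded response look all-or-none. Check that a Torin1 titration gives intermediate values within individual cells, and confirm any split population by phospho-4EBP1 immunofluorescence.

If the reporter itself behaves like a switch, use the cyan/yellow FRET sensor TORCAR. Ratio imaging needs no lifetime equipment, although its small signal makes long recordings harder.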